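A protein chemist naturally assumes that a cysteine-reactive dye ends up on cysteine. But if that residue is tied up in a disulfide, long incubation with excess dye labels amines instead. The wrong probe fluoresces and may even respond in a binding assay.

An analyst similarly trusts an accurate mass. Yet bacterial surfactants bearing one sugar can give ions with precisely the formula of the two-sugar form, probably by picking up loose sugar in the ion source. In each case, the method generates an impostor that passes the obvious test.

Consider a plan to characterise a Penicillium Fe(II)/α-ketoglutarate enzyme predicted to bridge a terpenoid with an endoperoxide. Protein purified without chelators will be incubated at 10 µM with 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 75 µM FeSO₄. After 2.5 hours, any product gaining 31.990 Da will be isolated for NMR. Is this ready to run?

The plan exposes a sensitive group to a reagent in excess, which invites a second reaction. Like the surplus dye, most of the iron has no intended site to occupy, and it can probably cleave the peroxide and set off rearrangement. Like the false surfactant ion, the resulting isomer has a convincing formula. NMR would then describe the wrong molecule correctly, and the enzyme's real function would be missed.

The evidence is limited to one enzyme, but it justifies a revision. Omit FeSO₄ from the main reaction, since iron retained during purification can be enough. Leave the other amounts unchanged, and put 100 µM FeSO₄ in a parallel tube only. Quench without acid, and compare retention times at the target mass. If the supplement replaces one peak with another, take the product of the unsupplemented reaction to NMR.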